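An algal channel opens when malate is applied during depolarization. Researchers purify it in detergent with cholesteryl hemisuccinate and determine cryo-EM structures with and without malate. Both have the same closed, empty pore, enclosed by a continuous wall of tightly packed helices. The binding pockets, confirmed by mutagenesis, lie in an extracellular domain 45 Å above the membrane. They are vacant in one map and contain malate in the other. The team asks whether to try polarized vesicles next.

Question 1. When can cholesteryl hemisuccinate (CHS) conceal a response to malate?

Answer. The risk arises mainly when the ligand site can be reached from the membrane. The sterol lodges in a side opening and the succinate takes malate's place, apparently preserving a lipid-plugged state. Although the evidence is limited to one channel, that arrangement calls for a CHS-free preparation and classification of the pore contents.

Question 2. Does this protein have that arrangement?

Answer. It does not. Its pockets are far beyond the reach of a membrane-embedded sterol, and its pore wall offers no side entrance. The pockets also go from vacant to malate-bound, and nothing plugs the pore. Repurifying to remove a competitor is unnecessary.

Question 3. What should the team conclude and do?

Answer. Malate binds without detectably opening the channel under these conditions. Because opening also involves depolarization, polarized vesicles are a reasonable next step. The team should verify the potential, image with and without malate, and include unpolarized vesicles to distinguish the bilayer's contribution from that of voltage.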